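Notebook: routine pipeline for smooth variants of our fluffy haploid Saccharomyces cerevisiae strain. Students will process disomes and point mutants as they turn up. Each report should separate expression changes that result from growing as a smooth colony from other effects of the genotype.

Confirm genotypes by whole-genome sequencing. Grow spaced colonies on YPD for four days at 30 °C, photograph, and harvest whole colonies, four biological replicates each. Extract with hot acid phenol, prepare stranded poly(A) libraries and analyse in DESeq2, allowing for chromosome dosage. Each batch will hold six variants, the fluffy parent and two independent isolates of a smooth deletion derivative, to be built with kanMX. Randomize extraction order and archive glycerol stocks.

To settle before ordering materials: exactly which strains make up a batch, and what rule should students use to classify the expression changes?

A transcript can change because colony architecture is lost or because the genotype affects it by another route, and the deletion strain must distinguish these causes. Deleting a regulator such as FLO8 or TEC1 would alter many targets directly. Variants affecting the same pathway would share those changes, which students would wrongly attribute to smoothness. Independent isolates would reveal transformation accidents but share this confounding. Which deletion, then, removes structure while disturbing little else? Reasoning favours a structural gene, but choosing among them takes experimental findings on these mutants. Deleting the obvious one, FLO11, alters many transcripts, including its own upstream regulators, and mimics variants that repress FLO11. Deleting the cell wall gene CIS3 can give similarly smooth colonies while largely preserving FLO11 expression and changing little else.

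The planned controls would not expose a misleading flo11Δ reference. Both isolates would lack Flo11 and agree, sequencing would confirm the intended genotype, and replication with randomized extraction would only measure the same response more precisely. The parent differs in both shape and Flo11, so it cannot separate them.

A batch should therefore hold six variants, the fluffy parent and two independent cis3Δ::kanMX isolates. Evidence across backgrounds is thin, so confirm beforehand that both isolates are smooth after four days on YPD and retain most parental FLO11 RNA by RT-qPCR. Students should label dosage-corrected changes of similar size and direction in the variant and both isolates as candidate morphology effects, clear departures from cis3Δ as other genotype effects, and the remainder as unresolved.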